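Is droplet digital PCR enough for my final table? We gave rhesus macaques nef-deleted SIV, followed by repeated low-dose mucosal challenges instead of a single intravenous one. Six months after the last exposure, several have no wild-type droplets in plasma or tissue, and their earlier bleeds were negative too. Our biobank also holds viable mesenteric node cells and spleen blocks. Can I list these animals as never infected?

Best answer: Not yet. However sensitive the instrument, it cannot count genomes that have gone from the sample. Any of those exposures could have caused a brief infection. Your vaccine lacks Nef, which gives you another way to look.

Thaw the node cells and run intracellular cytokine staining for IFN-γ, TNF-α and IL-2, using only Nef peptides the vaccine cannot encode. Leave out any retained fragment. Subtract the medium-only percentage and start with a 0.01% cutoff, raising it for sparse events or higher control responses. Also stain the spleen with an antibody specific to wild-type Nef, reading it blind beside control tissue. A blank slide is no reason to skip the cells, whose memory may last longer.

Then give your table three rows: overt superinfection, probable controlled or cleared infection, and no evidence of infection. Aviraemic animals with reproducible Nef signals go in the middle row. List borderline cases as indeterminate.

These assays have little validation, so check false positives in vaccinated, unchallenged animals. Even the last row cannot be labelled "never infected".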